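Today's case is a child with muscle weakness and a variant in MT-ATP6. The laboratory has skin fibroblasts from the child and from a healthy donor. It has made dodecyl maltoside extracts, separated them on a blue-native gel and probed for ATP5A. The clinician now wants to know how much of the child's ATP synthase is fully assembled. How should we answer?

An F1 particle that broke off during electrophoresis looks just like one that was never attached in the cell. And Coomassie G-250, the dye that makes this gel blue, can break it off. We could therefore underestimate this child's assembly. Would a second detergent settle the matter? It would not, because the dye would still be there.

So we base our answer on high-resolution clear-native PAGE. Prepare fresh extracts at matched detergent-to-protein ratios, add glycerol and Ponceau S, and load 5–10 µg on a 3–12% gel. Nothing may contain Coomassie. Charge comes from mixed micelles of 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Run at 4°C, keep the front on the gel, and probe for ATP5A.

You will find holoenzyme near 610 kDa and any F1 near 390 kDa. Holoenzyme signal over total lane signal gives a semi-quantitative assembled fraction. The donor should show little free F1.

Can we correct the old blot instead? No factor exists for that. The evidence is qualitative, and the splitting is partial and affects only some samples.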